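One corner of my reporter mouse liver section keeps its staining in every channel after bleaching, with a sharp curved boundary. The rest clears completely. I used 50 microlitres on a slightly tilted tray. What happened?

Most likely the bleaching solution never covered that corner. On a tilted tray, 50 microlitres easily drains to one side, and the edge of the drop leaves just that sort of sharp curve. Since every channel survived there and the rest cleared, your bleach is working and the reporter is unlikely to be responsible.

Wash the slide in PBS, level the tray and repeat with fresh solution for your usual time. Use enough to extend a few millimetres beyond the tissue, usually 150 to 300 microlitres inside a hydrophobic barrier. Check that the pen line isn't touching the section, since it will repel liquid from that spot. If the corner clears, coverage was the problem and you can carry on.

A trapped bubble is the next possibility, particularly with borohydride or peroxide, which both give off gas. A broad arc on the uphill side suggests drainage, while a small, rounded patch suggests a bubble. Look across the slide under a lamp during incubation, and exchange the solution halfway through to dislodge any large ones. Fine fizzing is normal with borohydride.

If the corner stays bright despite being submerged, inspect it in brightfield. Leftover mounting medium can shield tissue, and a longer PBS soak should remove an aqueous mountant before you bleach again. The corner may also have dried during staining, which tends to leave a diffuse glow in every channel instead of the expected pattern for each marker. That damage rarely reverses, so exclude the area or use a neighbouring section.

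Before adding the next antibodies, image the corner at your original exposures so that leftover signal isn't mistaken for a new marker. If you have already stained another round, exclude that corner from its analysis. It is also worth checking whether the first round was weaker there, because the same tilt could have drained your antibody mix.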